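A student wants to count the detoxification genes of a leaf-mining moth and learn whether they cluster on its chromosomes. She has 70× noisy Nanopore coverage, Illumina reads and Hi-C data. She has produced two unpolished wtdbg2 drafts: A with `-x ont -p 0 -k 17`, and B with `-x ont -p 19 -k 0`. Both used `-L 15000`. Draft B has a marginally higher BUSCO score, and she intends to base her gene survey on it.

Ordinary k-mers, used for A, and homopolymer-compressed k-mers, used for B, can reconstruct different parts of a genome from identical reads. A gene or cluster broken in B may thus be intact in A.

**Question 1. What should she check before setting A aside?**

She should check which genes it recovers, since a total cannot reveal that. After identical BUSCO runs, she counts the identifiers complete in A but not in B. Dividing by all BUSCO genes searched estimates the upper limit of the completeness gain. She also aligns A to B to find breaks that A spans. Ignoring such differences could make her undercount the family or split a real cluster. If A offers no extra genes or connections, she can drop it.

**Question 2. If A does contribute, how should she build and judge a better draft?**

She runs quickmerge with B as query, starting from `-ml 10000` and `-l` at about A's N50. She then compares the product with A and B while all are unpolished, so that differences in polishing cannot distort the scores. It must be more complete and more contiguous, with a believable length and hardly any additional duplication. A larger N50 could merely reflect false joins, which might create false clusters. Because the benefit is documented only thinly, in an aphid, she should also compare an independent assembly, such as one from Flye. If her 15 kb filter left little coverage, she should lower it and reassemble.

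**Question 3. What remains before she counts genes?**

She polishes after merging, for which three passes of Racon followed by three of Pilon with Illumina reads are reasonable. Next she purges haplotigs, which could masquerade as extra family members, setting thresholds from her own depth histogram. She uses Illumina k-mers to look for absent or doubled content, scaffolds with Hi-C and corrects misjoins on the contact map. Then she annotates the family.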